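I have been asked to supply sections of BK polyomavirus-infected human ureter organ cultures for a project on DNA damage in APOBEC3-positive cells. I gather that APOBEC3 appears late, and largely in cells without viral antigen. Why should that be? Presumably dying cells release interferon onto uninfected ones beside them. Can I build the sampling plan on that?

The pattern is firmer than my explanation. Viral protein is widespread at day 14 with hardly any APOBEC3. By day 21, APOBEC3 surrounds cells being extruded, mostly in antigen-negative neighbours. Local interferon from damaged cells might account for this, but some neighbours may carry infection I cannot detect. And in differentiated urothelial cell cultures, interferon drives APOBEC3A without accounting for APOBEC3B. My sampling needs only the pattern. I will fix at about day 21, co-stain for VP1, and score infected cells and their neighbours, calling the latter antigen-negative rather than uninfected.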